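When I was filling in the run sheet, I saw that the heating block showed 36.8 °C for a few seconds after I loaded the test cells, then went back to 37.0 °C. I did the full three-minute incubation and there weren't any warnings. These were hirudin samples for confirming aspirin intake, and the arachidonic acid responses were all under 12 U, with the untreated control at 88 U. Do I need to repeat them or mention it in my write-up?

No, you don't need to repeat them or mention it in the write-up. A dip of 0.2 °C for a few seconds is what you'd expect when room-temperature test cells go into a warm block. It recovered straight away, the samples had their full three-minute incubation, and the instrument raised no warning.

The results are also clear. Responses under 12 U are well below the commonly used cut-offs of about 30 to 40 U for an aspirin effect in hirudin blood, and the untreated control at 88 U shows that the arachidonic acid and the analyser were working. A temperature change that small couldn't produce such a difference.

If you've already noted 36.8 °C on the run sheet, just leave it there. In the methods, say that samples were incubated for three minutes at 37 °C, then report the responses as consistent with aspirin intake, alongside the control value and your protocol's cut-off.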